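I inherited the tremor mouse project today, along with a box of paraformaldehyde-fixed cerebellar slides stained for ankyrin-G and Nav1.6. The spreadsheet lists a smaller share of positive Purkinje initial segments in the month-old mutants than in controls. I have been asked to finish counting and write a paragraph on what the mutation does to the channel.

More counting would only repeat any staining bias. This preparation can miss Nav1.6 preferentially in mutants, so I can't even write "decreased" yet.

I'll fix fresh littermates with glyoxal and find an antibody that lights up practically every control segment. Which change matters more is unsettled, so I'll make both. Ankyrin-G is too busy in the granule layer, so I'll identify segments through their Kv1.2-labelled pinceaux, checking that mutants have them. Then I'll work out the percentage positive per mouse. The mutants could turn out just as fully labelled as controls.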